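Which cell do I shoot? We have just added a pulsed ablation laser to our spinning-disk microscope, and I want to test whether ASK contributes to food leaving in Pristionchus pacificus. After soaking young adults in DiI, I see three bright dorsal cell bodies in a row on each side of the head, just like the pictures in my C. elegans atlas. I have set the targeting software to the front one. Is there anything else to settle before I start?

You would probably kill ADF and report its loss as an ASK phenotype. The atlas row reads ASK, ADL, ASI from the front, but yours is most likely ADF, ASK, ADL. In P. pacificus the putative ADF fills and ASI does not, so different cells make the same picture. Before firing, find ADL by its axon, which alone skips the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. Aim one filled cell ahead of it. These homologies are provisional, so check that your target has one cilium, while the front cell has two on a bulbous base.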